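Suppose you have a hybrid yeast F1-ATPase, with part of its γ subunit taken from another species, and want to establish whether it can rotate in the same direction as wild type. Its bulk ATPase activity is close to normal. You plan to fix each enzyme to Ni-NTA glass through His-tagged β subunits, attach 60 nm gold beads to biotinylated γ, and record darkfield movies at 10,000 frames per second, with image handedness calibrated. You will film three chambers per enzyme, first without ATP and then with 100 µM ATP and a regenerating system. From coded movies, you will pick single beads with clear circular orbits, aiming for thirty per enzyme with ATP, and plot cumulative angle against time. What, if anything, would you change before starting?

The claim at stake is that the hybrid can turn in the same direction as wild type, which needs convincing examples rather than a representative census. Picking clear orbits would bias an estimate of the active fraction, but a circle looks the same in either direction, and the movies are coded.

The camera records light scattered by gold, so what I am really following is a bead's position. A loosely tethered bead could trace a ring by diffusion, but its cumulative angle would wander both ways, as it would without ATP. Stage drift or vibration would move neighbouring stuck beads too. Neither should produce many consecutive turns in one direction only when ATP is present.

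Could real rotation appear with the wrong sign? Even at several hundred revolutions per second, 10,000 frames per second gives well over ten frames per turn, and individual 120 degree steps fall below the half turn that makes tracking ambiguous. Mirroring is covered by the calibration. An inverted enzyme is unlikely to contribute, since the β tags set the orientation and γ must be accessible to a bead much larger than the protein.

Contaminating wild type could inflate bulk ATPase activity, but to mimic a rotating hybrid it would need both the anchoring tags and a biotinylated rotor, and nothing here suggests that. As for hidden rotation, a 60 nm bead imposes little drag, and 100 µM ATP with regeneration should sustain turnover. ADP inhibition may introduce pauses, but these would only flatten parts of the trace. A fragile hybrid might yield fewer rotors without making their direction ambiguous.

I would run the experiment as planned, and read sustained, ATP-dependent slopes of the same sign as wild type across the three chambers as a positive answer. Thirty beads per enzyme is ample for that purpose. I am confident the design will settle the direction if the hybrid rotates, and I expect it to match.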